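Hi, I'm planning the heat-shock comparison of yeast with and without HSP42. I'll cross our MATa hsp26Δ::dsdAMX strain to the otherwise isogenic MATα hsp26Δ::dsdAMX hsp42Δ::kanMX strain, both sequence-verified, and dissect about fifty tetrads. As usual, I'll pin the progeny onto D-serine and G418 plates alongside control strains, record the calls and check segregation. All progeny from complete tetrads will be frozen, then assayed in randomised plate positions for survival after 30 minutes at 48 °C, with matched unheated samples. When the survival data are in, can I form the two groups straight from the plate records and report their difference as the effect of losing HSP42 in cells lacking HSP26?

Let's start with what segregates. Both parents carry hsp26Δ::dsdAMX, so every spore lacks HSP26 and we expect 4:0 growth on D-serine. Only HSP42 is heterozygous, so G418 resistance should segregate 2:2 and define our groups. Fifty tetrads give us up to a hundred spores of each genotype, with sisters on both sides of the comparison.

Could the plate calls misreport genotype? The two MX cassettes share promoter and terminator sequences, so we can imagine ectopic recombination replacing one marker with the other. But that is rare, and it would generally disturb the 4:0 or 2:2 pattern that we are already checking. The same check catches most false tetrads and ordinary gene conversions, while the control strains reveal a drug plate that isn't selecting properly. With sequence-verified parents, an occasional undetected miscall among so many spores would only slightly dilute the difference, so genotyping them all by PCR would buy us very little.

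Could something else travel with the deletion? The parents are otherwise isogenic, and although HSP42 entered from the MATα side, it is on a different chromosome from MAT, so mating type will be shuffled between the groups. Any stray unlinked mutation will be shuffled too. The kanMX cassette does stay with the deletion, but that is true of any standard replacement allele, and nothing here suggests a marker effect on heat survival. Keeping only complete tetrads could bias us if the double mutant germinated poorly, but these small heat-shock proteins are dispensable for normal growth.

That leaves the assay. Randomised positions keep uneven heating from tracking genotype, and matched unheated samples account for differences in cell number and baseline viability. The calls are also recorded before we see survival, so the outcome cannot influence them.

The risk of misgrouping or confounding is small, so we can go ahead as planned, form the groups from the plate records, and report the difference as the effect of losing HSP42 in cells lacking HSP26 under this heat shock.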